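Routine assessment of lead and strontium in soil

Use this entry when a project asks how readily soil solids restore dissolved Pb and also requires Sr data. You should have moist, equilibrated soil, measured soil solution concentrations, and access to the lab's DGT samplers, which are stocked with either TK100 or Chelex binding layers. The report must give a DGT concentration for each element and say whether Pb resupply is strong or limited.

1. Assign Chelex to Pb resupply. This choice matters most. Using TK100 for both elements saves work, but it sheds protons during uptake and apparently releases Pb from nearby particles. Its Pb values may be inflated by a factor of roughly three to ten, even when precision is excellent.

2. Add TK100 for Sr, keeping deployment conditions identical. Chelex greatly underestimates Sr, probably because other cations displace it. Matching the conditions also lets you compare the Pb results.

3. Convert each eluate concentration, ce, into mass with M = ce(Vlayer + Veluate)/fe. The two volumes belong to the binding layer and the eluate. Use the recovery fe for the particular resin and fraction analysed, because recoveries are not interchangeable.

4. Work out cDGT = MΔg/(DAt), followed by R = cDGT/csolution. Δg is the thickness of the diffusion layer, D is the diffusion coefficient, A is the exposed area and t is the duration. R expresses how well the soil keeps up with removal.

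5. Set the two Pb ratios side by side, and rely on Chelex if TK100 is plainly larger. Describe values close to 0.2 as limited resupply. A verified R over 1 indicates mobilization, since replenishment alone cannot exceed the starting concentration. Smaller values can still be inflated.

6. Mark any TK100 Pb result lacking a Chelex partner as an upper bound. A blanket correction would fail because soils respond differently. Acidic soils with little clay or exchange capacity are likely to be worst, and carbonate is no assurance of safety.

7. If you need to establish the cause, measure acid buffering and check pH both at the window and away from it. The acid explanation is inferred from the resin's behaviour and still lacks direct confirmation in soil.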